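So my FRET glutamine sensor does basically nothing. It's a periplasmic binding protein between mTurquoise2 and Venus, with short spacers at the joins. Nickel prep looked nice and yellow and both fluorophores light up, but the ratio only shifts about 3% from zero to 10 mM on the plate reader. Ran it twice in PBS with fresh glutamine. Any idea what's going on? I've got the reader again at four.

My bet is that glutamine binds, but closure barely moves the fluorophores relative to each other, which is common in first designs. Alternatively, the sensor is already full: E. coli GlnBP has submicromolar affinity and can carry ligand through purification. Clipping comes third, since separated fluorophores still glow.

1. Before four, run a gel. Expect roughly 80 kDa. Substantial smaller bands call for a new prep with protease inhibitors and size exclusion.
2. Meanwhile, rebind some sensor to nickel, wash slowly with about 50 column volumes, elute and desalt to reduce bound glutamine.
3. At four, compare washed and original sensor at about 100 nM, with zero glutamine and tenfold steps from 10 nM to 10 mM. Excite at 430 nm, scan 460 to 600 nm and subtract buffer blanks.
4. Include a well briefly treated with trypsin. A falling 528/475 ratio confirms that you had FRET and the reader can see it change.

If washing improves the response, dialyze future preps extensively. If intact sensor stays flat even after overnight dialysis, change the geometry. Trim the spacers and the floppy C-terminal tail of the first fluorophore, try circularly permuted Venus, and screen a dozen or so variants. Failing that, insert the donor into a surface loop of the binding protein to couple it more tightly to closure.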